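On a fungal selection plate, mutant colonies sit among leftover bacteria and untransformed threads of fungus. These neighbours possibly leak nutrients, which would explain why strains unable to grow alone on minimal medium are nonetheless recovered from it, their needs unnoticed.

In cell culture, selectively blocking sphingosine kinase 1 may achieve little, so that a related enzyme gets the credit for its role. One unproven explanation is that serum provides the very lipid that the blocked enzyme would make.

Either way, a hidden supply would make a requirement disappear from view.

**Exercise**

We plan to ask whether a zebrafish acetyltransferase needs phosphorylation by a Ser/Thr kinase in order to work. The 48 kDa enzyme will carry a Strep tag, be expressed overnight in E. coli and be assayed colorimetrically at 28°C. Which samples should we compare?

**Solution**

Testing a need requires a sample that really lacks the thing, or the need will be met in every tube. Here the expression host stands where the neighbours and serum stood, and phosphate replaces the nutrient or lipid. A simple comparison with and without kinase could show similar rates and falsely suggest independence. Unlike a dissolved nutrient, this supply has to be cut off the protein enzymatically.

E. coli can apparently phosphorylate a protein that has no kinase domain enough to support its activity. The evidence concerns a plant ubiquitin ligase, so test the suspicion with these samples:

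- Keep one as purified.
- Treat one with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, then repurify.
- Handle one identically without phosphatase.
- Give stripped enzyme active or inactive kinase, with 0.2 mM ATP, for an hour.

Blot for phosphate and assay equal amounts. If both readings drop on stripping and recover only with active kinase, phosphorylation probably promotes activity.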